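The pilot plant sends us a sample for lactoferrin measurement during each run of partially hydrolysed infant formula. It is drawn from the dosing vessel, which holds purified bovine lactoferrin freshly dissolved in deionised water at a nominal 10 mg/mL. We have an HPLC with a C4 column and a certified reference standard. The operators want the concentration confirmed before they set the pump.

Dilute the sample and read it against external standards as usual. Recovery becomes a concern when lactoferrin must be extracted from food and captured on heparin, because food components may hold it and calcium inhibits capture. This vessel contains only purified protein and water, so neither step is needed.

1. Dilute 100-fold in the standards' diluent, bringing the expected concentration to 100 µg/mL.
2. Run standards at 10–250 µg/mL to bracket that value, and require r² of at least 0.995.
3. Inject onto the wide-pore C4 column, using water and acetonitrile with 0.1% trifluoroacetic acid in each. Read at 280 nm, where the protein absorbs.
4. Multiply by 100 to undo the dilution, then divide by 1,000 to report mg/mL.

Finished formula needs its own spike recovery check, because laboratories disagree on how well plain pH 8 phosphate extracts hydrolysed products. Low recovery there would justify trying pH 6.0 phosphate with urea, salt, EDTA and Tween 20. The dosing solution needs none of these additives.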